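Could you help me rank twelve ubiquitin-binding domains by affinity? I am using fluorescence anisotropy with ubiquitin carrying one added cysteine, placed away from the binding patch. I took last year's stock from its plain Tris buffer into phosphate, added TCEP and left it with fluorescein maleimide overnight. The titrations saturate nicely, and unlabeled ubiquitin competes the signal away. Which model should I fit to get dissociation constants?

Validate the probe before fitting. Stored cysteine variants can form disulfide dimers, and overnight maleimide can label lysines, potentially altering affinities while competition still works. Some dimers withstand TCEP. Evidence for that is limited, so compare untreated, TCEP-treated and DTT-treated stock by nonreducing SDS-PAGE, starting with 10 mM DTT for 30 minutes at room temperature. Once you have essentially all monomer, desalt thoroughly and immediately label with fivefold dye for two hours at pH 7.4. Remove free dye, confirm cysteine-only attachment by tryptic peptide mapping, and repeat your titrations.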